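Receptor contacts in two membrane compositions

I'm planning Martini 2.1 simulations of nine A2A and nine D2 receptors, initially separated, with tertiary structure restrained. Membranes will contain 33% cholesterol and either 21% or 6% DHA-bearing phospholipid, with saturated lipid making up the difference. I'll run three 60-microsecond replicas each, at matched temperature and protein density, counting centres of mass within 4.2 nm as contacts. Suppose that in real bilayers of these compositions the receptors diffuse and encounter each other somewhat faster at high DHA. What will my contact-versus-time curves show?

Consider what one receptor experiences. It starts alone, acquires a lipid shell and wanders until it meets a neighbour. In the DHA-rich membrane it moves through more disordered lipid, while the extra saturated chains in the other mixture pack with cholesterol and slow it down. Martini captures that contrast qualitatively, so encounters should come sooner at high DHA.

Once the receptor touches a partner, Martini's excessive protein attraction will usually hold it there for the rest of the run. Could that manufacture a speed difference? It would have to make capture substantially more likely in one membrane than the other. The protein parameters are identical in both, and although lipid shells can alter the final approach, strong adhesion mostly makes association limited by encounters. It therefore tends to report the mobility difference you are supposing, while exaggerating how long contacts last.

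Later, our receptor belongs to a slow cluster with few free partners nearby. By then its contact count says little about its original mobility, so the endpoint could hide a difference that the rising portion shows.

I expect both curves to climb from zero, quickly at first and then more slowly, with few dissociations. The 21% DHA average should rise somewhat earlier, with the 6% curve lagging and possibly narrowing the gap late on. With only eighteen receptors, individual traces will be stepped and may cross. Compare early slopes or times to a fixed contact count, and read them as relative association kinetics, since the late levels will not measure equilibrium affinity.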